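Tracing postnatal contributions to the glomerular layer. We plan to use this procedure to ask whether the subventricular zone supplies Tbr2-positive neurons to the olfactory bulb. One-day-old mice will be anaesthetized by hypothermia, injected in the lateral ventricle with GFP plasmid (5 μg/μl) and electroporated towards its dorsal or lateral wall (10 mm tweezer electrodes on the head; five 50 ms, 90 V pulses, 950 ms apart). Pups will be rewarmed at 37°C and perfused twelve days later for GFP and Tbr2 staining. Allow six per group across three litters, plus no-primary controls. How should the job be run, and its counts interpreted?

Ventricular electroporation, established in embryonic brain, relies on DNA staying within a cavity, progenitors contacting that cavity, and the field driving DNA into one wall. The one-day-old mouse retains these properties, since radial glia still touch the ventricle and the skull is thin. Using the method to trace migration also requires that the destination escape transfection.

That last condition deserves attention because the neonatal ventricle has a rostral extension, and 10 mm electrodes span much of the head. Directly labelled bulb progenitors could then be mistaken for migrants, and a modest number would matter if Tbr2-positive cells are rare. However, transfection needs concentrated DNA as well as a field. Most plasmid remains in the lateral ventricle, and the narrow, closing olfactory extension should receive little from a gentle injection. Local labelling is therefore unlikely to dominate. A few pups examined at about 24 hours, before appreciable migration, can confirm that the bulb lacks GFP-positive radial glia.

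Plasmid dilution is a second limit. Repeatedly dividing cells lose signal, but neurons born soon after electroporation should remain bright at twelve days. This restricts the counts to an early cohort without creating false positives.

The job can run as planned, with roughly 1–2 µl injected slowly, electrodes centred behind the bulbs and the anode facing the intended wall. Targeting should be verified in each brain, and Tbr2-positive nuclei scored within GFP-positive neurons in confocal stacks, as a fraction of GFP-positive glomerular layer cells per pup. The likeliest result is a small Tbr2-positive minority after dorsal targeting and almost none after lateral targeting. That would support a postnatal supply from the dorsal subventricular zone, without measuring its total output or showing that it persists into adulthood.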